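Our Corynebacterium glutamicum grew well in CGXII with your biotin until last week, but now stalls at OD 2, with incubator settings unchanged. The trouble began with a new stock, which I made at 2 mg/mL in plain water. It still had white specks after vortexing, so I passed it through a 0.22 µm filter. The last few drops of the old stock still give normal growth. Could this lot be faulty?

The lot is probably fine, and the stock preparation is the likelier cause. Biotin dissolves in plain water to only about 0.2 mg/mL, so those specks were probably most of your biotin, which the filter removed. The stock would be roughly tenfold weak, or worse if it had little time to dissolve. C. glutamicum needs biotin, so an early plateau fits.

Remake it by stirring 20 mg in about 8 mL of water and adding 1 M NaOH a few microlitres at a time until it clears, which should take roughly 80 to 100 µL. Aim for pH 7 to 8, make up to 10 mL, and only then filter. Use 100 µL per litre for the usual 0.2 mg/L in CGXII, and freeze aliquots at −20°C. Alternatively, make a 0.1 mg/mL stock in warm water and use 2 mL per litre.

To confirm, inoculate parallel flasks from one washed preculture, using the old stock, the suspect stock, ten times as much suspect stock, and the remade one. Recovery in the last two would show that you were simply underdosing. If fully dissolved biotin from this lot still fails while the old stock works, try another lot and send the supplier the lot number and those results. Remake or top up any medium prepared with the weak stock.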